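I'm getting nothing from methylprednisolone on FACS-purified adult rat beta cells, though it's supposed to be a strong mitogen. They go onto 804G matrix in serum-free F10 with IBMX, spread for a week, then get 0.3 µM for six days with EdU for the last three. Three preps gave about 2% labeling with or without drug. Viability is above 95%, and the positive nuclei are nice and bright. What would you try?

I'd start the steroid the day after plating, and no later than day 3. The week of spreading is most likely costing you the response, as purified adult rat beta cells in serum-free culture can stop responding to glucocorticoids by day 6 while remaining viable. Your three negatives are therefore inconclusive, and longer labeling or more preps won't help. If you need a late endpoint, start early and keep treating, since continuous steroid keeps recruiting cells for about two weeks. Your bright nuclei and good viability make failed detection or toxicity unlikely, and 0.3 µM should be an active dose.

Next, check the glucose. The steroid response depends on glucose-activated beta cells, and standard F10 contains only about 6 mM, so bring it to 10 mM if you haven't already. Keep IBMX at about 50 µM and include albumin at around 0.5 to 1%. Also check that no supplement already contains hydrocortisone or another glucocorticoid.

The drug stock is the other real possibility. Make a fresh one from free methylprednisolone in DMSO, since the succinate and acetate esters need hydrolysis and may underperform without serum. Keep DMSO at or below 0.1%, and renew the drug at each feed, every two or three days.

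The timing window isn't firmly established, so confirm it with one split prep that also tests the other causes. Start treatment on day 1 or day 7, each at 6 and 10 mM glucose, with its own age-matched vehicle control and triplicate wells. Keep your six days of treatment and final three days of EdU. In the early, 10 mM arm, add 0.1 and 1 µM methylprednisolone, your old stock, and 1 µM hydrocortisone as an independent agonist. A response only with early dosing implicates timing, one only at 10 mM implicates glucose, and one only with fresh steroid implicates the stock.

If everything stays flat, measure a glucocorticoid target such as Fkbp5 by qPCR after 6 to 24 hours, and try 5 to 10 µM harmine as an unrelated mitogen. Fkbp5 induction shows the steroid is working, while no response to harmine either points to the cells or culture conditions. In that case I'd try rats around 8 to 10 weeks old, because beta cell replication falls steeply with age.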